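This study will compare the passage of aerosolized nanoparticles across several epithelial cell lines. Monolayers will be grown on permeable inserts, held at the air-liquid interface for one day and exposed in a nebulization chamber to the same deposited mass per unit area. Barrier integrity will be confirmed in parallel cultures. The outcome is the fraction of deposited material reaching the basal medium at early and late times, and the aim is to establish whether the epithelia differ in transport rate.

Basal fractions will be interpreted alongside surface liquid depth. Lines can build layers that differ severalfold within a day, so matching dose and integrity does not match particle concentration or distance to the cells. A deep layer could be mistaken for a slow epithelium.

1. Depth, the essential measurement, will come from about ten spare inserts per line that have not been used for barrier assays. Apical medium will be removed consistently and the time recorded. Any cells beneath membranes with 3 µm pores will be gently scraped away.

2. At exposure time, we will pipette the liquid from the unrinsed spares and calculate depth (µm) as 10 × volume (µL) / area (cm²), reporting the mean and standard deviation. Layers below about 10 µm will be imaged confocally or given an upper bound.

3. We will measure and add the nebulized liquid depth, then compare starting concentrations (µg/mL), estimated as 10 × dose (ng/cm²) / total depth (µm).

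4. A pilot will identify a dose with quantifiable basal signal in the range where translocated fraction is independent of dose for every line, since thin layers may encourage agglomeration.

5. Immediately after exposure, undersides will be washed and inserts moved to fresh plates to exclude aerosol that bypassed the cells.

6. At each time, surface liquid will be collected with two rinses and assayed separately from cells and basal medium. Their sum will be compared with deposition in empty wells, with roughly three quarters regarded as achievable recovery.

7. If a deeper culture retains particles apically for longer and later catches up, we will equalize or vary depth, recheck integrity and test whether the lag follows before attributing it to cells.

The roles of depth and agglomeration remain unproven, and no validated correction factor exists, so none will be applied. Matching depths would lessen the concern, as would restricting conclusions to late, low-dose endpoints.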